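A leaf frozen in liquid nitrogen fluoresces in the far red, where botanists measure photosystem I. But photosystem II has a long emission tail reaching into the same region. Assign all that light to photosystem I, and you overestimate the energy passing between them.

Now consider calcium imaging through a mouse's skull. When the animal runs, the image can brighten even with a protein that cannot sense calcium. Blood absorbs light, and narrowing vessels possibly let more through. In both cases, the sample has a second way to move the reading.

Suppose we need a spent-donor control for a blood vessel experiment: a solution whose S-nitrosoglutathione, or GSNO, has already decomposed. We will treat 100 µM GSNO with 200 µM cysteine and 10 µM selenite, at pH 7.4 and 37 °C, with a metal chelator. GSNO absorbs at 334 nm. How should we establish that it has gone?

We would again be assigning an optical channel to one member of a changing mixture, and anything else in that channel gets counted with it. GSNO is our photosystem I. Secondary reaction products supply the overlapping tail and, like the blood, change during the measurement. They would make us reject a spent solution as still containing donor.

Their timing is something you have to be told. GSNO is essentially gone in five or six minutes, but absorbance then rises, levelling off at around thirteen. Even after subtracting absorbance at 500 nm, you could think that half remained.

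So record GSNO alone, add selenite and then cysteine, and take spectra every 30 seconds for half an hour. Find the minimum of A334 − A500. The fractional fall to that point is a lower bound on decomposition. Accept the preparation as spent when the spectra show that the 334 nm band has disappeared.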